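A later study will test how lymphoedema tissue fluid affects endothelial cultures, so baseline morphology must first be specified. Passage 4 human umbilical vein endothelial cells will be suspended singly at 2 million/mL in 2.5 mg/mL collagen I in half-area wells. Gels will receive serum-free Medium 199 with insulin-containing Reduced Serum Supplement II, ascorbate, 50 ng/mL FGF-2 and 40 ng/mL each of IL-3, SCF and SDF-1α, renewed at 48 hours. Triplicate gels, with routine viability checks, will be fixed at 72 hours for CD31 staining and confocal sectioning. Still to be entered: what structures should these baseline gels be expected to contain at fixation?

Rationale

The expected morphology depends first on whether dispersed endothelial cells can survive and organise in collagen without serum, VEGF or phorbol ester. In a minimal medium, many would round up and die. Here, however, IL-3, SCF and SDF-1α are supplied together with FGF-2 and insulin, a combination that supports both survival and tube formation by umbilical vein cells. The absence of VEGF is therefore no reason to predict failure, and passage 4 cells should remain responsive.

Delivery is the next consideration, because the factors start in the medium while the cells lie inside the gel. Collagen at 2.5 mg/mL has pores far larger than these proteins, and a small gel in a half-area well should be penetrated within hours. Some FGF-2 and SDF-1α will be bound, consumed or degraded, but the starting concentrations are generous and are restored at 48 hours. Any remaining gradient is more likely to alter tube density with depth than to change the kind of structure formed.

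The starting arrangement also matters. Cells suspended singly have no monolayer or spheroid from which to sprout. Instead, they form intracellular vacuoles, merge these into lumens and cut tunnels through the collagen with membrane-bound proteases. At 2 million per mL, neighbours lie roughly 80 µm apart, close enough for extending processes to meet within three days. Without pericytes, the tubes should be relatively wide and have little organised basement membrane. That limits long-term stability, but extensive regression is unlikely by 72 hours, particularly without serum plasminogen to drive collagen breakdown.

The entry should state that baseline gels are expected to contain branching, interconnected, multicellular CD31-positive tubes with open lumens, distributed in three dimensions. Confocal cross-sections should show thin endothelial walls around clear spaces, alongside some blind ends, isolated vacuolated cells and a minority of dead cells. Confidence in this qualitative picture is high, although tube width and connectivity will vary with donor and collagen lot. The protocol can proceed as written.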